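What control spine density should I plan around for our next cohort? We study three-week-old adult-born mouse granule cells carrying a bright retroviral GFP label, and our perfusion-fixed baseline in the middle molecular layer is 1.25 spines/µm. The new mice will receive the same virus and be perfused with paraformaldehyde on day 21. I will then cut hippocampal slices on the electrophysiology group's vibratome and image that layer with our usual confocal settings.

Spine counts reflect the state of the dendrite when it was fixed and how well the label reveals it. When young granule cells are sliced alive, patched and filled before fixation, density can be nearly halved despite bright labeling. Your mice are perfused before any cutting, so that concern does not apply. Cell age, layer, marker and imaging also match your baseline. Plan around 1.25 spines/µm without adjustment, allow for your usual variation between animals, and count as you normally do.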